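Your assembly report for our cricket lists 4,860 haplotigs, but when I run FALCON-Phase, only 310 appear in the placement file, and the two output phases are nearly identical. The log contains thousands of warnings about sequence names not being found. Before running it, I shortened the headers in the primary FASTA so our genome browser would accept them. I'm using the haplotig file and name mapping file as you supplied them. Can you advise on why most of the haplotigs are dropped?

The shortened headers are almost certainly the cause. The mapping file still uses the original primary names, so FALCON-Phase can't match most haplotigs to their contigs, leaving little to swap and two nearly identical phases. The 310 probably belong to contigs whose names survived unchanged.

- To confirm, compare a few names from the warnings with your FASTA headers and the mapping file.
- Rerun with the original primary FASTA in a fresh directory, so that no old intermediate files are reused.
- Shorten the headers afterwards in a browser copy, keeping a lookup table.

Most of the 4,860 should then be placed, although some normally fail the alignment filters. If the warnings persist with the original files, send me the log and config, as the mismatch would then be in what I supplied.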